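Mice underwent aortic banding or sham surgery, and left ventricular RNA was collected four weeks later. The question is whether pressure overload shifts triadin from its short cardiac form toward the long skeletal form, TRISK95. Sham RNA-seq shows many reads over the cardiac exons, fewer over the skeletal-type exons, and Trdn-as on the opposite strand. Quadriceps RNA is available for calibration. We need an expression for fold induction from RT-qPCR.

Two kinds of sense transcript supply the far 3′ exons in heart. One is long Trdn mRNA. The other is a non-coding RNA that starts at the bidirectional Trdn-as promoter and enters those exons from its own unannotated first exon.

Let p be the long mRNA's share of the sham distal signal. If banding changes it F-fold and the other RNA G-fold, distal primers return a weighted average:

Observed fold change = pF + (1 − p)G.

When p is small, the result mostly tracks the non-coding RNA. Its value has not been established, but it could well be below half.

Thus F is obtained by choosing an amplicon the internal RNA lacks. Set the forward primer upstream of the Trdn-as promoter, in shared sequence around exon 8, and the reverse in skeletal-specific exons 9–10. Omit the cardiac-specific end and require splicing, since Trdn-as reaches exon 8.

With amplification factor E per cycle, Q = E^(quadriceps Cq − heart Cq). After reference-gene normalization, F = Q(banded)/Q(sham). Dividing upstream Q by distal Q in shams gives a rough check on p. TRISK51 can contribute upstream, so attribute induction to TRISK95 only with long reads, long-range PCR or protein data.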